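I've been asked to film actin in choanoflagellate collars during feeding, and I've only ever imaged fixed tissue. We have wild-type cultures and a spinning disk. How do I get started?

I'd start with a cell permeable actin dye such as SPY555-FastAct or SiR-actin, since neither needs genetics. Uptake varies between species, so spend the first session on a staining test. Try the supplier's recommended FastAct dilution and a third of that, or 100 nM to 1 µM SiR-actin, for 30 to 60 minutes in normal medium. Include a DMSO control, because these probes can alter actin dynamics.

Use an actively growing culture, and thin out the bacteria by spinning gently and resuspending in clean medium. Let the cells settle for 10 to 20 minutes in a #1.5 glass bottom dish coated with poly-D-lysine and rinsed well. Naturally attached cells are even easier if your species makes them. Pick cells lying side on, with the flagellum beating freely.

Image at culture temperature with a 60x water or silicone objective, or 100x oil for cells right against the glass. Find them in transmitted light, then start with low laser power, 50 to 100 ms exposures and one plane every one to two seconds for five to ten minutes. Add fluorescent bacteria or 0.5 to 1 µm beads in a second colour once you are recording.

The main change from fixed tissue is that you should accept a noisier picture to keep the cell healthy. If collars shorten, flagella slow or ingestion drops relative to unstained cells, reduce the light or dye. A fixed phalloidin sample will show you what complete labelling should look like.

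If the dyes won't enter, a membrane stain such as FM 4-64 outlines the microvilli and shows capture, though it doesn't report actin. For actin turnover, transfection with fluorescent LifeAct is established in Salpingoeca rosetta, but allow several weeks to get it working.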